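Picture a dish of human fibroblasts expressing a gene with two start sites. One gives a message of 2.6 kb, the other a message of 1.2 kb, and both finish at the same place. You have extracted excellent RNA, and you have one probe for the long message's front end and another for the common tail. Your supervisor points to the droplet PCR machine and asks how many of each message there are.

Your answer depends on keeping front and tail together, and random hexamers would separate them. So use one gene-specific primer just past the tail assay, extend it with SuperScript IV, and only then make droplets, keeping over 80% empty. Across nearly 3 kb, double positives can now represent long messages.

For two-region integrity of long synthetic RNA, you would instead try reverse transcription inside droplets, with Poisson correction. Either approach can make whole molecules look partial, and laboratories disagree without knowing why. Test yours on RNA whose integrity you already know.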